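Tween 80 agar contains no added sulfur. I keep returning to that, because it may explain why a strain of the yeast Malassezia can stay pale there while making plenty of pigment on other media. Ranking strains on that agar alone could make me dismiss a capable one.

I have also been reading about gut bacteria incubated in diluted faecal fluid. They incorporate almost none of a marker for new DNA until rich broth is added, probably because the fluid can't support replication. In each case, what looks like the organism's own limitation depends on what it was given to live on.

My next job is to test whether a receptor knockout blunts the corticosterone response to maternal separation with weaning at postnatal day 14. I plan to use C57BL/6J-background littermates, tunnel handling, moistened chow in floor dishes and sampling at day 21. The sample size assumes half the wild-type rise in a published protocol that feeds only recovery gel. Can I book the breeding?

I would be judging an animal's capacity to respond on one diet, using an expectation formed on another. If nutrition sets the response, the genotype may never get a chance to show. My knockout corresponds to the yeast strain and the food to its agar. But adding nutrients won't rescue my signal, since here it is the richer food that flattens it. I could find both genotypes at baseline and wrongly dismiss the receptor.

So I won't book yet. Chow leaves weight and corticosterone near control values, whereas low-protein, vitamin-free gel lowers weight and raises corticosterone, possibly by malnourishing the pups. Halving the gel effect has no basis. I'll first pilot several wild-type litters on each diet against normally reared controls, with humane growth endpoints agreed. If only gel gives a rise, I must either change my outcome or ask about combined separation and nutritional stress.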